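At first glance, I'd have taken faster cleavage of a highly methylated pectin to mean that the enzyme likes methyl groups. But commercial preparations of this plant polymer differ in length too, and short ones often react faster. The link is only correlational, yet size could explain the whole apparent preference.

Next I read about microscopes that map height with a hovering pipette. The gap shrinks over strongly charged surfaces, so a weakly charged film on such a support looks too thick, even after averaging opposite voltages. Each number has two contributors, and only one gets the credit.

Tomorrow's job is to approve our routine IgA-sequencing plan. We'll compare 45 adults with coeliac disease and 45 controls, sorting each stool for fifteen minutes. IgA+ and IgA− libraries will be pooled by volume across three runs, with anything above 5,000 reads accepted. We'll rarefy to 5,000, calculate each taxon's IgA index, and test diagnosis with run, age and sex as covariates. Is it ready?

We set a minimum for two paired measurements, but nothing keeps them alike. Their mismatch could be my second contributor, as length and charge were, and rarefying may reassure me as falsely as voltage averaging would. If patients' libraries are more lopsided, I could invent or bury a coeliac signature. I can't say which, since the direction and mechanism remain uncertain.

So it isn't quite ready, because an index from equally rarefied fractions can still reflect their unequal raw depths. I'll add a column for log2(IgA+ reads / IgA− reads), filled in before rarefaction, test it by PERMANOVA, and put it in every taxon's model. If patients and controls barely overlap on it, regression won't rescue us, and we'll resequence to comparable depths.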